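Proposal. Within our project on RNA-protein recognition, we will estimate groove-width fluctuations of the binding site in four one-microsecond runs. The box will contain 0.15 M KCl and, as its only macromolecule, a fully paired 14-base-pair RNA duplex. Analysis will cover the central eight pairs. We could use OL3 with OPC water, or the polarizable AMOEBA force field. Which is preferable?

Review. End fraying is the familiar complaint about short helices, but you already exclude three pairs at each end.

Long runs also give small errors in the contest between hydration and internal bonding time to undo delicate packing. That may be why OPC can disrupt intricate RNA folds and a protein-RNA interface over microseconds, even after a quiet start.

Those failures involve tertiary contacts or a binding partner, and your box has neither. A plain duplex is among the simple RNAs that are little affected, and OL3 with OPC is a standard choice for it. AMOEBA would run about 75 times slower, with no evident need here. Go ahead with OL3 and OPC.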